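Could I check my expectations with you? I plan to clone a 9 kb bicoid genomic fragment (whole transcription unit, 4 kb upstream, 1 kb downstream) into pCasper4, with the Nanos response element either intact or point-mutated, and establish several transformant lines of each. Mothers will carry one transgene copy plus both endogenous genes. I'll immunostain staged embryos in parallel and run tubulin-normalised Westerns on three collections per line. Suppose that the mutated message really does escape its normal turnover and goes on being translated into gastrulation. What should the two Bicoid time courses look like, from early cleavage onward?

Bicoid protein normally accumulates during cleavage, peaks around the syncytial blastoderm stage and falls during cellularisation as its message is destroyed. Because the protein turns over in roughly tens of minutes, continued translation should visibly prolong its presence.

Insertion position could alter transgene output, but a genomic fragment with these flanks should usually express within roughly twofold of a native copy. Such variation mainly changes amplitude, whereas the mutation changes timing. Several lines per construct, each compared with its own early level, make a misleading position effect unlikely.

The endogenous genes supply roughly two thirds of the initial message and could dilute the difference. However, their contribution disappears on schedule, leaving little background when the difference matters.

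Both time courses should therefore rise similarly through cleavage, forming anterior gradients and peaking at around two hours at 25°C. With the intact element, Bicoid should decline through cycle 14 and be faint or undetectable early in gastrulation. With the mutated element, it should also decline as the endogenous contribution is lost, but retain a clear Western band and anterior nuclear staining into gastrulation, well below peak level and above the matched control.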